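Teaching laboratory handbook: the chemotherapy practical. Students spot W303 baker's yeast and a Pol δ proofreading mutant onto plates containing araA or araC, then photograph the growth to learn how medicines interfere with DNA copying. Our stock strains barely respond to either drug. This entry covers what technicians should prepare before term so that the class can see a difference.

1. Integrate human adenosine kinase (ADK) and human deoxycytidine kinase (DCK) into both stocks, because yeast mainly fails at attaching each drug's first phosphate. DCK alone may leave araA poorly activated.
2. Pour defined plates omitting thiamine, adenine, uracil and leucine, and correct any conflicting auxotrophies. Cells admit enough drug on these plates, so borrowing the transporter from labelling strains adds needless work.
3. Rehearse with doses around 10–20 μM, adjusting until only the mutant is inhibited, because the useful concentration depends on the strains.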